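An antibody pull-down is meant to tell you which RNAs a protein holds. For proteins deposited during splicing, you might take RNAs without introns as your background. But exon junction proteins cling weakly to those too, so you divide away part of the binding you came to measure.

Now consider drug testing. The compound CLR01 has a supposedly inert partner, CLR03, which inexplicably harms serum-free fibroblasts at higher doses. Against those weakened cells, real inhibition looks unimpressive. In both fields, the yardstick contains some of the effect.

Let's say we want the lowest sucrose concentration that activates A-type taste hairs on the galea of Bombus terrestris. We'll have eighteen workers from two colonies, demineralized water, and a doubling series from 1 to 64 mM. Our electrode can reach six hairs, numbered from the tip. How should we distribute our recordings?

Ask what we're measuring against, because a busy reference swallows small effects first. Our intronless RNA, our CLR03, is plain water. As it happens, hairs 4–6 fire more to water than hairs 1–3, and we can't sort those spikes from the main sugar neuron's. Solutes also suppress them. Subtract the blank, or fit an additive position term, and you remove too much, risking a threshold that's too high. Ignore the blank, and you mistake water for sugar.

We have no other solvent to turn to, but we do have quieter hairs. Confirm them with a water pilot, then record hairs 1, 2 and 3 in all eighteen bees. Give water first, rest each hair at least three minutes between contacts, and report the lowest concentration that beats water after multiplicity correction.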